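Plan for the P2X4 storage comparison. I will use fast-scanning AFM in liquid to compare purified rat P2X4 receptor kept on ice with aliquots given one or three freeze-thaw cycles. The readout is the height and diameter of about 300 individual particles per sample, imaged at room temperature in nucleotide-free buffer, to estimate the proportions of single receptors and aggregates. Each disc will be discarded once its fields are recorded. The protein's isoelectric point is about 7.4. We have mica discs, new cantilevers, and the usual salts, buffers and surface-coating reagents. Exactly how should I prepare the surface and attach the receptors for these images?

Suppose a thawed sample shows a high proportion of large particles. Freezing may have caused aggregation, but you would see the same thing if single receptors failed to stick or were swept away by the tip. Aggregates touch the surface at more points, so weak attachment tends to favour them. Discarding each disc after imaging does not remove this risk, because a receptor can be dislodged on the first pass.

That makes charge important. Bare mica is negative, while your protein has almost no net charge at pH 7.4. Positive patches might hold it, but that is a weak basis for counting. At pH 8.0 the receptor becomes modestly negative, and a positive coating such as poly-D-lysine should hold it more reliably. Chemical crosslinking is unnecessary and could itself join receptors together.

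Could the preparation create large particles instead? Polylysine can leave lumps, although thorough rinsing usually gives a background much lower than a receptor several nanometres tall. A membrane protein can also clump when its detergent is diluted, so the detergent must stay above its critical micelle concentration throughout.

The tip also makes particles look wider than they are. Your height measurements largely answer that concern, because height is much less affected by tip shape. Nucleotide-free buffer removes ATP-driven shape changes as an explanation.

Cover freshly cleaved mica with 0.1 mg/mL poly-D-lysine for 30 minutes, then rinse thoroughly with water and imaging buffer (20 mM HEPES, pH 8.0, 150 mM NaCl, your usual detergent). Adsorb receptor at about 2 µg/mL in that buffer for 15 minutes, rinse gently, and image without drying. Treat all samples identically, and include one coated, buffer-only disc to count background lumps. I am fairly confident this will give a fair comparison.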